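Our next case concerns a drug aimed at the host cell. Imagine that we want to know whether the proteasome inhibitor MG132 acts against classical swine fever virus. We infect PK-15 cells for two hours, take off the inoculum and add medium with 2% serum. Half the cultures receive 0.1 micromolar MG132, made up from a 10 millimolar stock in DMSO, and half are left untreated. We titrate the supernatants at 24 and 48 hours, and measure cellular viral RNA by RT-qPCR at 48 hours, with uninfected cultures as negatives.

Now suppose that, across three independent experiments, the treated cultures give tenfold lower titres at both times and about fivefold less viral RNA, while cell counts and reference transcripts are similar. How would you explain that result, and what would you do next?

My first thought is that the treated cultures received both MG132 and DMSO, while the controls received neither, so could the solvent be responsible? Going from 10 millimolar to 0.1 micromolar is a 100,000-fold dilution, which leaves 0.001% DMSO. That is a hundred times below the 0.1% that cultured cells routinely tolerate. It would have to cut virus yield by 90% at that trace level, which I find implausible.

Next I wonder whether the drug is simply damaging the cells, since prolonged proteasome inhibition can kill them. A tenfold fall through cell loss would need most of the culture to disappear, yet counts and reference transcripts are similar, and the full effect is already present at 24 hours. Subtler stress is possible, but general poisoning fits poorly. Drug carried into the titration is also an unlikely explanation, because serial dilution takes an already low concentration far lower.

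I therefore read this as a real inhibition of classical swine fever virus multiplication by MG132, most likely because efficient replication depends, directly or indirectly, on proteasome activity. Since the drug was added after the inoculum was removed, I favour a step after initial entry, although 48 hours allows effects on later rounds of spread. I would not infer a separate assembly defect from tenfold versus fivefold, as that gap is within ordinary titration error. Next I would run a dose series with parallel viability measurements, including matched DMSO as routine, and confirm that ubiquitinated proteins accumulate at 0.1 micromolar. Because MG132 can inhibit other proteases, I would try a more selective inhibitor such as epoxomicin. Finally, I would vary the time of addition within a single infection cycle, measuring viral RNA and both cell-associated and released virus to locate the sensitive step.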